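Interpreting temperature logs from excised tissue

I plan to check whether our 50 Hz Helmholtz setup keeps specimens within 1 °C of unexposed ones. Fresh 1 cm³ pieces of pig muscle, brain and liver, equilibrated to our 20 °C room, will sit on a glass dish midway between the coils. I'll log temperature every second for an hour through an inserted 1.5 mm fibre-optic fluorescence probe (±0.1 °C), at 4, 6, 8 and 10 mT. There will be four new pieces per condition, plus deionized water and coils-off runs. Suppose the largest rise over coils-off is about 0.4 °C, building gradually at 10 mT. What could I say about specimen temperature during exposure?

The obvious reading is that the setup meets your criterion. The largest excess is about 0.4 °C, and even allowing 0.1 °C of error in both the exposed and coils-off readings takes it only to about 0.6 °C.

That reading could be undone if the field heated the probe or disturbed its readout. With a thermocouple, voltages induced in the leads would be worth considering. Your probe, however, senses temperature through a phosphor's fluorescence and carries the signal as light along a nonconducting fibre. It has no metal tip to support eddy currents and no wire loop to pick up 50 Hz, and 10 mT has no meaningful effect on the fluorescence. Electrical interference would also appear as soon as the coils were switched on, whereas your rise builds gradually. Besides, a falsely high reading would mean that the specimens were even further inside your limit. You can take the rise as real.

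Its likely source is resistive heat from the windings reaching the dish through the air and supports. That heat scales with the square of the current, so it should be greatest at 10 mT and accumulate slowly. Direct heating of the tissue is negligible, because the induced electric field in so small a piece is only roughly 0.01 V/m, which would warm it by far less than a millionth of a degree in an hour. A similar rise in your deionized water would fit warming by the coils, while the coils-off comparison accounts for shared effects such as evaporative cooling.

The straightforward conclusion holds. In your 20 °C room, during one hour at 50 Hz and 4–10 mT, these 1 cm³ muscle, brain and liver specimens stayed within 1 °C of unexposed ones, with a maximum excess of about 0.4 °C at 10 mT.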